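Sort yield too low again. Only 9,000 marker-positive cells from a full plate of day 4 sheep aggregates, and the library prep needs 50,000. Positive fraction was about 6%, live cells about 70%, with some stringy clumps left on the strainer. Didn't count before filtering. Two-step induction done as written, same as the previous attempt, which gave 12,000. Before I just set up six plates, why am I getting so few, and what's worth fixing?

My best bet is that you're losing cells at dissociation. Your numbers imply only about 150,000 live cells, or 1,600 per aggregate from 96 wells, and stringy clumps suggest DNA from dying cells is trapping the rest.

1. Fix the digestion first. Try TrypLE at 37°C for 10 to 15 minutes with shaking, pipetting gently every five. Add DNase I at 50 to 100 µg/ml in buffer with magnesium and no EDTA, then rinse the strainer. If cores persist, pretreat with collagenase IV.
2. Reduce sorting losses. Use BSA-coated tubes, a 100 µm nozzle and collection medium with ROCK inhibitor. Compare the sorter's tally with an actual count.
3. The aggregates may contain few cells. If they're small or shedding heavily, check seeding counts, starting viability and ROCK inhibitor.

To tell these apart, digest 12 aggregates each the old and new way, counting before filtering, after filtering and after staining. A better count with the new method implicates digestion, a drop between steps locates the loss, and low counts throughout suggest poor growth. Leave the induction alone unless 6% is below normal for this line. If it is, and your first step includes BMP4 and a WNT agonist, try lower and zero BMP4 in the aggregates, since further BMP4 can suppress induction in some lines, though yours may not be one.

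Six plates would give only 54,000 to 72,000, so scale from the pilot and aim for 75,000. If recovery won't improve, run eight or ask about a low-input prep, since 9,000 cells is plenty for many RNA-seq kits.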